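Knock down the chromatin enzyme NSD1 in HepG2 liver cancer cells, see nothing change, and you might announce that another enzyme covers for it. But this line has almost no NSD1 messenger RNA to begin with. There was probably little for you to remove.

Now take E. coli K-12. It makes no O-antigen surface sugar, so it looks like an empty workshop for attaching foreign sugars to proteins. Its leftover O-antigen genes can nevertheless leave most of your protein unmodified, possibly by competing for precursors.

One stock lacks something you assumed, and the other keeps something you dismissed.

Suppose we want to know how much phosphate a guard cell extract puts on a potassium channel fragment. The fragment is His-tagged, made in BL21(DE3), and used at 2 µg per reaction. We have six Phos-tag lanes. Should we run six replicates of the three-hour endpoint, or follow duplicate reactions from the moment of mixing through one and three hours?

Notice that our material has passed through a living stock, whose own activities we could mistake for the ones under study. BL21 corresponds to K-12, and any phosphate it attaches to the work of those leftover genes. Here the error would run upward, because the gel shows phosphate whenever it was added. Six endpoints could agree beautifully and flatter an inactive extract.

So follow the reaction from mixing. Even without a kinase domain, a channel fragment can arrive phosphorylated, probably by the bacterium, and we don't know how often. Test your batch with alkaline phosphatase. If a slow band fades, treat the whole batch at pH 8.5 and 37 °C until it stops fading. Repurify on Ni-NTA so that leftover phosphatase can't oppose your kinase. Then calculate slow/(slow + fast) for each lane, and credit the extract only with the rise above time zero.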